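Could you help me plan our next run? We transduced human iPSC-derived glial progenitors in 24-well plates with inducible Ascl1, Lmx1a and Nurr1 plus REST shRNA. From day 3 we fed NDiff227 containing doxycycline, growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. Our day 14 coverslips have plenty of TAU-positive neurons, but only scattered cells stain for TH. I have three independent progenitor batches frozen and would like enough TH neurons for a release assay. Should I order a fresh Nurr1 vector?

Blaming the vector now could cost you a good reagent and leave the likeliest cause in place. Your medium lets glial progenitors become neurons, but few become TH-positive.

Repeat with the same vectors. Start 2 µg/mL doxycycline in glial medium a day after transduction and keep it on. On day 3, replace the medium with B27/Neurobasal plus your growth factors. Drop CHIR99021, all three SMAD inhibitors and valproate, even from the first feeds. Both the base and the additives matter, and changing them together can raise TH efficiency around tenfold.

That estimate rests on little replication, so use your three batches to test both bases with the full cocktail, without CHIR99021, and with no cocktail. Choose by day 14 TH counts per well and the TH fraction of TAU-positive cells.

Include Ki67 and GFAP stains, since more glia will keep dividing. Check DDC and try potassium-evoked release at about three weeks, when the neurons will still be immature. Anyone converting adult fibroblasts in your lab should keep CHIR99021 and use an N2-supplemented DMEM/F12:Neurobasal base.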